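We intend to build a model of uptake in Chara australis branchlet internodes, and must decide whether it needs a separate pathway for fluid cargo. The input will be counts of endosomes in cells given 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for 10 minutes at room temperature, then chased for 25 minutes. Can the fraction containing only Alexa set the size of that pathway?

The 10 minute warm pulse compromises that fraction. Among N Alexa-positive endosomes, let D show detectable FM4-64. The Alexa-only fraction is f = 1 − D/N. Any endosome with too little FM4-64 to detect raises f, whatever its route, so f cannot simply be equated with a separate pathway.

In these cells, your pulse gives f above 0.4. Loading for 45 minutes on ice and chasing for 40 at room temperature gives f below 0.1, although genuine sorting remains possible. Collect counts with that longer protocol, and add no pathway on the short pulse's evidence.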